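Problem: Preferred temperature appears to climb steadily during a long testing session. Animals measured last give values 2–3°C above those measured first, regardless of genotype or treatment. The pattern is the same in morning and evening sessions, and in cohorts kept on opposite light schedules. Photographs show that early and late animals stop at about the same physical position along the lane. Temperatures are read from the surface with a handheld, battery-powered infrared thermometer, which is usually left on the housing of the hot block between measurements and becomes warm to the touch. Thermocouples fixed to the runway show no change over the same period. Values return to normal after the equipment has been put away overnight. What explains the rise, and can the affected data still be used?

The infrared thermometer is almost certainly drifting as it warms on the hot block. It calculates surface temperature relative to its own internal temperature, so uneven heating of the case and optics biases the reading until it cools again. The animals stop in the same place and the thermocouples are steady, so the temperature they choose has not changed.

To confirm this, read a spot beside a thermocouple with the thermometer at room temperature, then repeat after it has spent an hour or two on the housing. The error should appear, then fade after 30 to 60 minutes on a cool bench. If it persists, try a fresh battery, since a weak one can also cause drift and recover overnight. If neither helps, replace the instrument.

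The data are usable wherever there is a photograph or recorded position. Plot thermocouple temperature against distance along the lane, interpolate between sensors, and convert each animal's position to a temperature. If the sensors are widely spaced, map the lane more finely at the same settings, because the gradient may not be linear. Recalculate every animal, including the early ones, and check that the trend with testing order disappears.

Readings without positions are less secure. If groups were interleaved, comparisons can be made with testing time as a covariate, although the absolute values remain unreliable. Animals with both a photograph and an infrared reading can supply an approximate correction curve for that session. Avoid subtracting a fixed amount, as the error depends on how warm the instrument was. Groups tested in separate blocks with no position records should be repeated.

In future, use position and the thermocouple calibration as the primary measurement, with a ruler in every photograph. Keep the infrared thermometer away from both blocks and use it only for spot checks. If the runway is bare metal, aim at a patch of matte black tape, since shiny surfaces reflect heat from their surroundings.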